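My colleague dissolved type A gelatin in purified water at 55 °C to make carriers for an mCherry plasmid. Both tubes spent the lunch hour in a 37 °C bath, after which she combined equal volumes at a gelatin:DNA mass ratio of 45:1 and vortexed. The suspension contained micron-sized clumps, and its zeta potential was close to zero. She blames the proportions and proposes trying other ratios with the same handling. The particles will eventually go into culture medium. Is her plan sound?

Yes. Oversized particles can come from adding plasmid while gelatin is still at its 55 °C dissolving temperature, which can roughly double the diameter and widen the distribution. Her solutions had spent an hour at 37 °C, however, so that cause is absent. The ordinary reading fits: nearly neutral particles barely repel one another, and they clump. She should proceed with her ratio screen.

1. Dissolve the gelatin as before, in purified water at around pH 6 without added salt.
2. Dilute the plasmid to 100 µg/mL. Multiply that concentration by each desired mass ratio to get the gelatin concentration. A series from 2 to 10 mg/mL covers 20:1 to 100:1, and 4.5 mg/mL repeats her first attempt.
3. Keep the same 37 °C equilibration. Pipette the DNA into an equal volume of gelatin, then vortex for one minute at top speed.
4. Record diameter, polydispersity index and zeta potential for each tube, and find where the charge changes sign.
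5. Select a ratio a little to either side of that point, looking for 150–200 nm and an index near 0.2. She should use a ratio she has actually measured, since two good ones can have the clumping region between them.
6. Prepare the chosen particles for medium by giving them four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. Applied after assembly, this treatment is thought to gel the complexes, and it needs no chemical crosslinker.
7. Count particles by nanoparticle tracking before and after four hours in medium at 37 °C, alongside an untreated portion. Cycling has support only at 30:1, so this check matters at whichever ratio she chooses. She should expect substantial losses even when it helps.

Nothing about her mixing temperature needs to change.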